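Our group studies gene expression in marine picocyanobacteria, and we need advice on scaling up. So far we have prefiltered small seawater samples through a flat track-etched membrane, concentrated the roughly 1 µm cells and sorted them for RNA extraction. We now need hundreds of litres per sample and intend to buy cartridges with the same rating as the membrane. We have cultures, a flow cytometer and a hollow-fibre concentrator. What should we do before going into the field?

The most valuable change is to drop the matching rating. A rating describes the big particles a filter removes, and says little about its treatment of small ones. Your cells travel easily through a membrane's individual holes but can stick within the depth of a fibrous cartridge. Even a pleated one marked 20 µm may return only half to two-thirds of them.

1. Obtain a small number of 35 µm pleated polypropylene cartridges. These can perform about as well as a 5 µm membrane, although the evidence covers few products and cell types.
2. Make up dilute culture in seawater medium. Pump it through every component at the speed you will use at sea, with repeated runs for each candidate and for your present membrane.
3. Count the feed and the concentrate on the cytometer. The recovered fraction is (concentrate cells per mL × concentrate mL) / (feed cells per mL × feed mL).
4. Express each cartridge's fraction relative to the membrane's, which accounts for losses in the hollow fibres. A ratio around one passes. A clear shortfall means you should try something coarser.
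5. Confirm the choice with a full-sized natural sample before stocking up, because material collecting on the fibres may change what they hold back.
6. Plan on sorting for purity. This prefilter will let additional plankton through and will not give a clean size class.
7. For the RNA samples, put a bubble trap ahead of a 0.2 µm hollow-fibre unit, and flash-freeze the concentrate within about 20 minutes of starting. Sort quickly into tubes chilled with dry ice, which should disturb expression very little.
8. Include an unprocessed control. Handling can shift something like a tenth of genes more than twofold, tending to depress photosynthesis and nitrogen transcripts and to raise those for chaperones. The control will show how far this applies to your cells.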